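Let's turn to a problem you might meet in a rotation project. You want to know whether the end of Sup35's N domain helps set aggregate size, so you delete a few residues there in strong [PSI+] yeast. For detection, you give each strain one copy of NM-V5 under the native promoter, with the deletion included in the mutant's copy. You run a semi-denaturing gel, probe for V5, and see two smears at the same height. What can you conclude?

A tagged prion fragment joins the aggregates it reports on, and it can change them. It can even erase a mutation's size effect, despite your care over copy number, promoter and matching sequence. Perhaps it recruits chaperones more readily, but that is unproven. So you can conclude only that no difference is detectable with NM-V5 present.

What decides the matter is a gel of strains without the fragment, at matched Sup35 levels, probed for Sup35 itself. Run that first. Masking is established for just one deletion in one background, so your smears may still match.

If you need a tag, place it between M and C in full-length Sup35 carrying the corresponding allele. Run that pair beside the untagged pair, and require any difference to keep its direction and rough size.

Finally, check a faint or missing shift in untagged cells. Deplete seeds with 3 mM guanidine hydrochloride for about 12 hours, without curing, then wash and count them over time. If conversion is unchanged, slower recovery with larger aggregates and more soluble protein indicates poorer fragmentation.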